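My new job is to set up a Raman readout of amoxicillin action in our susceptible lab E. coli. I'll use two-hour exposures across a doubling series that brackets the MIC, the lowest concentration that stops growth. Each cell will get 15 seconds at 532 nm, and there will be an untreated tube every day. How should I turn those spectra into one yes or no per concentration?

My instinct is to average, but in susceptible laboratory E. coli, amoxicillin sends some spectra one way and others the reverse. Those partly cancel, and the roughly half that look unchanged near the MIC weaken the mean further.

So I need a picture first, with about 50 cells per dose and 50 controls. I'll strip out glass and fluorescence background, normalise across 650–1750 cm⁻¹, subtract that day's control mean and plot scores on the first two principal components. Each dose and day gets its own panel.

One tail with a clear mean would let me try averaging. With two tails, I'll try classifying cells separately. That means training a support vector machine on full spectra, with untreated cells as "no effect" and cells at inhibitory doses as "effect". I'll choose the radial kernel, which beats the linear one in this strain. Each call will be the majority among eleven treated cells, referenced to eleven controls.

I can't assume that a muted mean gives wrong calls. I'll reserve whole days, add resistant strains, and use whichever approach agrees better with growth tests.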